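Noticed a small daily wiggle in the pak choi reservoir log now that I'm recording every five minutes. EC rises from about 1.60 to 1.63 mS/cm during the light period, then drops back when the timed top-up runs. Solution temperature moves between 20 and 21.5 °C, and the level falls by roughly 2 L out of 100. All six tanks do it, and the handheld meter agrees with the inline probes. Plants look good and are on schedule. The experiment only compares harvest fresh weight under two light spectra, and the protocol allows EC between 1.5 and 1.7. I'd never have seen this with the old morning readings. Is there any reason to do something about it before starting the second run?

No, start the second run as planned. The plants take up water faster than salts while the lights are on, and the top-up dilutes the solution again. Losing 2 L from 100 concentrates it by about 2%, which takes 1.60 to 1.63, just what you see.

The temperature swing is also ordinary. Uncompensated EC readings rise about 2% per degree, but meters normally correct for that, and water loss already accounts for your change. You're well within the protocol, the handheld agrees, and all six tanks behave alike, so there's no reason to expect a bias in the fresh weight comparison.

Keep the top-up schedule and settings the same so that the runs stay comparable. For the methods, it's enough to say that EC was maintained between 1.5 and 1.7 mS/cm, with a typical daily range of 1.60 to 1.63.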